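What happens when a common trait becomes a compulsory one?

Thetis cells, found in mouse lymph nodes, are usually recognised by the regulatory protein RORγt. One subset makes so little that, in young mice, insisting on its signal misses many of that subset's members.

In prime editing, guides are usually sought beside the enzyme's preferred DNA motif. A weakly recognised alternative can also serve, although evidence is sparse, and the standard search never offers it. In both fields, the survivors make the rule look universal.

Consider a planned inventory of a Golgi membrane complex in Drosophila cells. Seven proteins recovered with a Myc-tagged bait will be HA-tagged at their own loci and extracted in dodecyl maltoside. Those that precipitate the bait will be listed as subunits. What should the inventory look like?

Here too, one trait controls admission, so members lacking it will be invisible. A subunit that co-precipitates only one way corresponds to the dim cell or the overlooked guide. The inventory may be too short, while looking perfectly reciprocal. Such subunits occur in trypanosomes, for unconfirmed reasons, but results elsewhere are mixed, and flies need checking.

Failure in reverse should therefore count for nothing. Compare candidates with the bait on native gels, accepting reproducible co-migration backed by specific precipitation in either direction. Read the blots against untagged cells, as anti-HA background can imitate a large complex. Because detergent can dislodge a single subunit, an absent band calls for a downward titration before any retagging or exclusion.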